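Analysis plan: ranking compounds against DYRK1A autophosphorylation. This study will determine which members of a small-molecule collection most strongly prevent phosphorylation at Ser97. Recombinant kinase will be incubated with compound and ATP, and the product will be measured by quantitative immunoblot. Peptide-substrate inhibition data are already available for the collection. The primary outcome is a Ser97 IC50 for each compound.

The test material will be DYRK1A Y319E, expressed in E. coli from a cold-shock vector (1 mM IPTG, 24 hours, 6 °C) and purified cold without phosphatase. This choice determines whether there is any response to analyse. Ser97 reacts during folding, so dephosphorylated mature enzyme does not recover it. Cold keeps the baseline low, but wild type made that way is also unresponsive, probably for lack of prior activation-loop tyrosine phosphorylation. Y319E mimics that step. Tyr321 will remain intact to avoid aggregation.

Screening will begin only if the mutant alone gains p-Ser97 with ATP, while mutant and wild type phosphorylate a peptide similarly.

Reactions at 37 °C will receive compound in 1% DMSO for 30 minutes, 0.1 mg/ml BSA for another 30 minutes, and 100 µM ATP for two hours. Relative activity, defined as (compound − no ATP)/(vehicle − no ATP), will be fitted with a four-parameter logistic curve.

Peptide results will not exclude compounds, because they can miss folding-selective inhibitors. Since the mutant probably models the intermediate only partly, hits will be confirmed by adding them before cell-free translation of wild type.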